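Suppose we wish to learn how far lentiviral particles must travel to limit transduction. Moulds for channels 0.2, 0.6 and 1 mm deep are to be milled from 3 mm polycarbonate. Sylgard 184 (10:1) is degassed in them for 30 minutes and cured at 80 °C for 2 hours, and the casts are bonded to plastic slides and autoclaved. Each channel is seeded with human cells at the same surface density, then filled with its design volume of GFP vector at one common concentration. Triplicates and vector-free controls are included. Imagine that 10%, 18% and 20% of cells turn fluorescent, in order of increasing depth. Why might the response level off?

At one concentration, the channels hold vector in the ratio 1:3:5. Converting the percentages to Poisson events per cell, I get about 0.11, 0.20 and 0.22, so the last 0.4 mm of liquid contributes very little.

If I ended up misreading that, what would my triplicates and blanks have missed? Wrong depths would be shared by every cast. But Sylgard cured at 80 °C shrinks by only roughly 1 to 2%, polycarbonate is far below its softening point, and autoclaving adds little dimensional change. To fake this plateau, the 1 mm channel would need to be about 0.4 mm deep. That would be gross collapse, obvious when the design volume failed to fit, so I dismiss it.

I could also be seeing a ceiling in susceptible cells. That would require about four fifths of them to be refractory, which is unlikely for an ordinary permissive line. One channel at a higher vector concentration would confirm there is room to rise.

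That leaves transport. A particle about 100 nm across diffuses at roughly 4 µm² per second, covering about half a millimetre in the several hours to half a day that it stays infectious. My reading is therefore that the response levels off because vector in the upper liquid decays, or the exposure ends, before it reaches the cells. The data suggest an effective travel distance of roughly 0.4 to 0.6 mm, with extra depth mostly adding unused vector.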